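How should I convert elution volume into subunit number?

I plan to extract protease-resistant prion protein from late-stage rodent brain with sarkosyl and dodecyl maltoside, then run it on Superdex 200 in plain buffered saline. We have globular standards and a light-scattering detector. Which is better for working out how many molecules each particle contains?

Your sample contains detergent, but your running buffer has none. Under those conditions, some of these prions stick and elute near 66 kDa albumin despite being large multimers. Micelles can swamp the scattering there, so both readouts can mislead.

Inject detergent alone at the same concentration, and don't attribute to protein any peak it reproduces. Findings vary among labs, and small oligomers can prevail after in vitro amplification or, by some accounts, early in infection, so test your own material. Run the load and peak on velocity gradients with 15–665 kDa standards, and report the resulting size bounds.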